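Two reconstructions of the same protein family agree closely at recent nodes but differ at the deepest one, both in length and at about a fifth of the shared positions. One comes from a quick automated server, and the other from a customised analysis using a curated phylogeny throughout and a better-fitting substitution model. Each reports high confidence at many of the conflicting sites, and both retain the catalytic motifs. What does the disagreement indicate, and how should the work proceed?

The deepest ancestor is sensitive to the method, and the length difference points first to alignment or gap handling. Posterior probabilities assume that the alignment, tree and model are correct, so conflicting answers can both look confident. Catalytic motifs would survive either way.

The customised version isn't automatically better. Check whether the curated phylogeny guided alignment, and in which program. In divergent, gappy families, even a correct guide tree can worsen the root with PAGAN or Clustal Omega, though it tends to help PRANK. If either of the first two was used, rerun with its own guide tree, keeping the curated one for reconstruction. With any aligner, splitting homologous segments into separate columns can inflate the root. Different rooting or topology is the next suspect, followed by the substitution model, which mainly changes residues.

First confirm that both nodes have the same descendants and rooting. Compare their lengths with modern proteins and map the differences onto a structure. Distrust an ancestor that is well outside the modern range or has insertions within core helices. Then reconstruct from both alignments using one tree, model and indel method, adding an independent MAFFT L-INS-i or structure-guided alignment as a referee. If the disagreement follows the alignment, repair those regions. Otherwise, vary the indel method, tree and model one at a time.

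If both remain plausible, express both, along with a variant carrying the credible alternative residues. Properties they share can reasonably be attributed to the ancestor. Where they behave differently, add sequences that break up the deep branches, or limit the claim to a younger, stable node.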